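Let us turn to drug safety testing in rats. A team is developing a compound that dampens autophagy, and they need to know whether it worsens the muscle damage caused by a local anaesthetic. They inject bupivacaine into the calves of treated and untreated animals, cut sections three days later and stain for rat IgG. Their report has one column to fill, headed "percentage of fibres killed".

The signal arises when the rat's own antibodies cross a permeable fibre membrane. A fibre may survive that, so a drug that weakens membranes could look deadlier than it is. The evidence is slim and comes from mice, so look for yourselves. Does a stained fibre have normal size and shape, nuclei at its edge and no inflammatory cells around it? Record it as leaky, separately from necrosis. Then sample that region around day 6. Survivors should be full-sized and unstained with peripheral nuclei, whereas replacements will be small with central nuclei.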